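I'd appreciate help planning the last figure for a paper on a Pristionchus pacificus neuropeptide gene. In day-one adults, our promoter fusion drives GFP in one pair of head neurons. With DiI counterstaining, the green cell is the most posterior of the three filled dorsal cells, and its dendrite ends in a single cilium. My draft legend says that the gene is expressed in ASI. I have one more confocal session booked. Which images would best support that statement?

Spend the session on the green axon, because this neuron is probably ADL. The last dorsal cell is ASI in *C. elegans*, but ASI does not take up DiI in your species. The putative ADF does, which preserves a row of three while changing its membership to ADF, ASK, ADL. The single cilium cannot settle the matter, since ADL has two in *C. elegans* but one in *P. pacificus*.

Collect finely spaced sections from the cell body through the nerve ring. An axon that stays out of the amphid commissure, joins the ring laterally and sends branches dorsally and ventrally establishes ADL. Make that your main panel.

For support, stain nontransgenic adults with both DiI and DiO. Expect DiO in the same posterior cell and in ASJ below it. If the lines are available, check that *Ppa-odr-3* marks the middle cell and *Ppa-odr-7* the anterior one, which should have paired cilia on a bulbous base. Each reporter also labels another neuron.

If the axon fits, change the legend to ADL and state the anatomical basis.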